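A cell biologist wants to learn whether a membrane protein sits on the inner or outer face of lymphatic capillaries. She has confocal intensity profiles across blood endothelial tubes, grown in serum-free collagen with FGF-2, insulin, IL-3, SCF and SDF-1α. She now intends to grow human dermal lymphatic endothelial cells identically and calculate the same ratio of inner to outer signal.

The ratio requires an inner face, which exists only once a lumen opens. Under those five factors, lymphatic cells mostly remain cords, so the numerator is usually undefined. Waiting is unlikely to help, because the cords appear to fragment with time.

It follows that lumens need support from the beginning. She should supplement the initial feed with forskolin, SB239063 and tubacin, each at 10 µM, and IBMX at 100 µM, renewing everything after two days. Branched tubes should open by day three, without phorbol ester or VEGF-C. As evidence is limited, she should first compare cross-sections with factors-only cultures.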